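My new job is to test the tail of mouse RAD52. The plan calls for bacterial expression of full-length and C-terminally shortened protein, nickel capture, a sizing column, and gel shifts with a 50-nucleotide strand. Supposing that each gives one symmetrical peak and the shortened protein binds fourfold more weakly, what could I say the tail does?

I would be treating one peak as one species. Yet complexes of nearly equal size can travel together while behaving quite differently, and trimming a subunit may change only how often each gets built.

Human RAD52 gives me reason to take that seriously. It can contain open and closed rings that gels, intact mass and circular dichroism don't distinguish. The closed ones can bind ssDNA around tenfold more weakly, and C-terminal deletions can enrich them. If the mouse protein is similar, fourfold is within reach of a changed mixture, and I might report a DNA contact that doesn't exist. This is only a suspicion, as even the human findings vary from lab to lab.

To settle it, I'll put both preparations over a high-resolution cation exchanger, starting with the human conditions of 25 mM HEPES pH 7.0, reductant and 0.2–0.6 M NaCl. I can't assume the same separation in mouse, so I'll get electron microscopy class averages even from a lone peak. If both proteins have a single, shared form, the comparison stands. Otherwise I'll separate them and measure matching forms, preferably open ones. Losing the fourfold gap would implicate the tail in ring opening, while keeping it would justify testing the tail for direct DNA binding.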